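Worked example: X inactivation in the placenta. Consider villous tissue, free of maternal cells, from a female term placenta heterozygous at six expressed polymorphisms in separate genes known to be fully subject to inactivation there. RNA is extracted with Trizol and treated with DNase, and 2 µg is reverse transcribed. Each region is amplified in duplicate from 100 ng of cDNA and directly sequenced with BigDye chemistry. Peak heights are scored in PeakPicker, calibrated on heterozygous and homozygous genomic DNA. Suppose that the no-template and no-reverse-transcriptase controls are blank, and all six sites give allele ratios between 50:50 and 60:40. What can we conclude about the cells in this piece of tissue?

This piece contains a roughly even mixture of cells with an active maternal X and cells with an active paternal X.

Each cell expresses only one allele of these genes, so finding both in the RNA means that both kinds of cell are present. Could the assay have produced two peaks from tissue in which every cell had the same active X? It would need to create a false signal amounting to at least 40% of the total in six separate genes. Genomic DNA or stray amplicons could supply a second allele, but the RNA was DNase-treated and both controls are blank. Sequencing background is far smaller than such a peak, and the genomic standards account for both background and unequal peak heights. Amplification bias can shift a ratio, but cannot plausibly lift six silent alleles to near equality.

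With maternal cells and escape from inactivation excluded, the sampled tissue is a mosaic, with neither population contributing more than about 60% of the expression.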